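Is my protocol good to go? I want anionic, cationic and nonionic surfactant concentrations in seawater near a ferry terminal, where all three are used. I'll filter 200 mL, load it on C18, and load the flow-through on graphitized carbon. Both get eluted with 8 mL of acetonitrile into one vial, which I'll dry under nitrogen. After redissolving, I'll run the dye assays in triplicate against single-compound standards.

Best answer: Your samples reach the assays as mixtures, while your standards arrive alone. Anything in a mixture that hampers the reaction will bias every replicate alike. Protein chemists meet this when small solutes in blood plasma suppress its digestion by a protease, until dialysis removes them.

In your vial, the anionics do the suppressing. Even one part anionic to five parts cationic lowers the cationic reading substantially, so you could get three tidy underestimates. These assays have a further quirk: an equal concentration of cationics raises the cobalt thiocyanate reading for nonionics by roughly 40%.

So change it to two vials. Your C18 has mainly caught anionics and your carbon mainly cationics, with nonionics on both, and sharing a vial undoes that sorting. Redissolve each residue in about 4 mL of water. From each, take 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, extracting extra samples for replicates. Subtract each cartridge's blank, convert to amounts, and only then add the two results.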